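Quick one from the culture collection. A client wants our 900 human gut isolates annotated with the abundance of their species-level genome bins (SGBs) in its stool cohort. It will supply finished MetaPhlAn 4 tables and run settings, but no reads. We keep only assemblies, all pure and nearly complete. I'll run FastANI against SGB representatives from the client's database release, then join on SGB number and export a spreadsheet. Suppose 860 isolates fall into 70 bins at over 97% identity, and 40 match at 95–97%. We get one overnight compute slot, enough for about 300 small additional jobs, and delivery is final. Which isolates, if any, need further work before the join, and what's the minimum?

The tempting economy is to accept the 860 and scrutinise only the 40 near the species boundary. Purity and completeness make the FastANI values credible, and matches above 97% leave little taxonomic doubt. But the join also assumes that the bin containing a genome is the row in which MetaPhlAn reports it, and FastANI does not test that.

MetaPhlAn assigns abundance through selected marker genes. Some closely related SGBs are reported together under a group label bearing one member's number. An isolate could therefore match its representative at 99% while its own number never appears in the tables. Marker sharing can also send signal to a neighbour. Either problem could misannotate a whole bin, and a failed join would look just like absence from the cohort. I cannot tell whether your bins are affected, but final delivery makes the risk worth removing.

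Lacking the client's reads is no obstacle, because reads simulated from your assemblies will reveal which label the profiler gives each organism. Running all 900 exceeds the budget and is largely redundant: grouping is a property of the bin, so one good member should speak for the confident matches. The 40 more divergent isolates are likelier to differ in marker content and need individual runs. That totals 110 jobs, comfortably within your slot.

Profile 110 isolates before joining: one from each of the 70 bins, plus all 40 borderline isolates. Simulate reads at about tenfold coverage and use the client's MetaPhlAn version, database and settings. Join on the returned labels, including group labels, extending each bin's result to its confident members. Mark missing or split assignments as unresolved, never zero. I am fairly confident this suffices, although an atypical untested member could escape.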